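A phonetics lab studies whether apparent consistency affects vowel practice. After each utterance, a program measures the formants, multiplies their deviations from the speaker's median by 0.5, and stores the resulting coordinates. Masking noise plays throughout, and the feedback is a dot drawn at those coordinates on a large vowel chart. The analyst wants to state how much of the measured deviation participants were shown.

Take the fraction directly from the gain, which is one half. A measured deviation x is displayed as 0.5x, so every distance from the median halves, and the mean distance halves too.

Had the program altered live audio, the output would be 0.5x + e, where e comes from formant estimation and filtering. That error can rival small natural deviations, making it necessary to re-measure the sound. Here the dot is drawn straight from the calculated numbers, so no audio processing intervenes. Report that the display showed 50% of the measured deviation.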